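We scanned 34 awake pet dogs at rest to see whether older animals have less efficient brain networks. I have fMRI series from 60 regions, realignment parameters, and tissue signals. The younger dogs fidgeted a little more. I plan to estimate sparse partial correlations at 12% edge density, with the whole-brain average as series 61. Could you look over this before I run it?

Take series 61 out of the network and regress it from the other 60 before fitting. In graphical lasso, expect an extra global node to leave the relationship between motion and efficiency unchanged, whereas prior regression reduces it. Graphical lasso alone is motion sensitive at about 5–25% density and becomes largely insensitive only in denser graphs. At 12%, fidgeting could pass for youth.

First remove drift, white matter, cerebrospinal fluid, and 24 motion terms (six parameters, their previous values, and the squares of both). Then fit x = a + b·g + e for each region, where g is the whole-brain average, and give the residuals e to graphical lasso. Keep a version without global regression, since it can distort group differences.

Tune each dog's penalty to matched densities from 2% to 50%. The evidence is limited and comes from humans, so compare the two versions' correlations between efficiency and mean framewise displacement, using a paired bootstrap over dogs.

Finally, fit efficiency ~ age + mean displacement + mean pairwise correlation. Because age tracks movement, this may remove some real age effect.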